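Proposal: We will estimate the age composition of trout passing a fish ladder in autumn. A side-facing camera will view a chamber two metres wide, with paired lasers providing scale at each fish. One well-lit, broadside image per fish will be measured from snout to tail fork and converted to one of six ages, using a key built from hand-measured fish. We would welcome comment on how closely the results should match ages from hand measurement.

Review: I would expect them to run younger. The key rests on lengths taken along the object itself, whereas you will supply lengths of its projection, caught at whatever heading it happens to have. With the scale correct, a projection can equal the real length or fall short of it, but cannot exceed it.

Your lasers deal with range, yet the chamber leaves a trout plenty of room to angle away from the camera. A 40 cm fish heading 20 degrees off broadside measures about 37.6 cm. That probably matters most among older fish, whose lengths at successive ages lie close together, and their apparent scarcity could be misread as high adult mortality. The size of the problem depends on how fish swim in this chamber, which is not yet known.

An image judged broadside by eye may well be oblique, so please record each whole passage and compare frames, measuring where the body is straight and most nearly perpendicular to the optical axis. Add a subsample scored on both the first acceptable and the best frame, and report for each initial age the fraction changed and the mean signed change, with a bootstrap interval. If only single images can be stored, group the ages more coarsely and declare the likely downward bias.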